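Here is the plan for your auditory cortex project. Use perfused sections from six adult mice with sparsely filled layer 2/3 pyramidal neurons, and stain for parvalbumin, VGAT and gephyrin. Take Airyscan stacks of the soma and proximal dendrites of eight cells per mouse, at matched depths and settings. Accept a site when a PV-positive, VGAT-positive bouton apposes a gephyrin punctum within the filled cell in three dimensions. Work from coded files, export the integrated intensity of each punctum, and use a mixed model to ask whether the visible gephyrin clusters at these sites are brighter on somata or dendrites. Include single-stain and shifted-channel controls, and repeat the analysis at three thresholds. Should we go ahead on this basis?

What I need to know is whether anything would make the same gephyrin cluster look brighter on a soma than on a dendrite. Airyscan should give me roughly 150 nm laterally and 400 nm axially, against clusters a few hundred nanometers across. Orientation will therefore affect their apparent shape and peak brightness, but intensity integrated in three dimensions should be much less sensitive. Neighboring sites are generally a micron or so apart, so I expect merging to be occasional.

I wonder about diffuse gephyrin in the much larger soma. However, a proximal dendrite is around one to two microns thick, already several times the optical section, so a ten-micron soma will not contribute background in proportion to its size. Antibody penetration and aberration can change the signal considerably over ten microns, but I am comparing nearby compartments at matched depths. A cluster belonging to an adjacent cell could be mistaken for mine, though one across the bouton would usually be far enough away to resolve. Requiring it to lie within the fill limits the remainder, while the shifted channels estimate chance appositions and the single stains expose bleed-through.

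Dim clusters will escape detection, possibly more often in one compartment. That would undermine a claim about all PV synapses, but my question concerns visible clusters, and three thresholds should show whether the answer depends on the cutoff. With perhaps tens of sites per cell, I should have a thousand or more puncta across 48 cells. The six mice still limit precision, so I could miss a small difference, but the mixed model accounts for that nesting, and comparing within cells cancels much of the variation in perfusion and staining.

I am reasonably confident that none of these effects is large enough to create a substantial difference unnoticed, so I will go ahead with the plan as written.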